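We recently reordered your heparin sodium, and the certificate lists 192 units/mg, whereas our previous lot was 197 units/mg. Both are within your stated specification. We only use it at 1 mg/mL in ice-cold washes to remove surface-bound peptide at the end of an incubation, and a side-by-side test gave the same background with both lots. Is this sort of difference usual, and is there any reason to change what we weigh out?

Yes, that difference is usual, and there is no reason to change what you weigh out. Heparin is a heterogeneous natural product, so its potency varies a little between lots, and yours differ by only about 2.5%.

The units measure anticoagulant activity, whereas your wash relies mainly on heparin's negative charge to displace peptide from the cell surface. At 1 mg/mL it should be in ample excess, and your side-by-side test confirms that both lots do the job. Carry on at 1 mg/mL and simply record the new lot number.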